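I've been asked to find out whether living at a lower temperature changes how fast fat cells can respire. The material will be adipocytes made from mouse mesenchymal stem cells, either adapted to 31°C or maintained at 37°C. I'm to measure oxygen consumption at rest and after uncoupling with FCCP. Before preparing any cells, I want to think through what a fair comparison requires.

My instinct is to measure everything at 37°C, and for resting rates that would do, since adapted cells consume about 2.5 times as much oxygen at either temperature. Capacity is the trouble. Their higher uncoupled maximum shows at 31°C and is hidden at 37°C. That holds after 12 days of adaptation, with 1 µM FCCP in glucose, pyruvate and glutamine and no added fatty acids. I can't assume it for other conditions, so I'll have to look.

That means enough cells to assay both groups side by side at both temperatures. Measuring each only at its growth temperature would mix adaptation with the immediate effect of warmth. I'll titrate FCCP in all four combinations, subtract the respiration that survives rotenone and antimycin, and compare within each temperature. I should remember that sudden cooling slows the controls, which could enlarge the gap.

If a better dose brings out the difference at 37°C, I'll adopt that dose. If the temperatures agree, I'll keep one. If only 31°C separates the groups, I'll keep both and label each maximum accordingly.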